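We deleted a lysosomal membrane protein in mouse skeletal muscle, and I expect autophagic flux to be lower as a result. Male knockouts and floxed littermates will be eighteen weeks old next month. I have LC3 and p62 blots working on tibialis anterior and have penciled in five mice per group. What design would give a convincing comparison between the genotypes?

First prove that colchicine raises LC3-II in your own fed control mice. This clearance blocker generally works without fasting, but labs disagree, and an unresponsive control could leave your phenotype invisible. Administer 0.4 mg/kg or vehicle intraperitoneally at 0 and 24 hours, taking the muscle at 48. Let the observed variance set your numbers, since five per group detects only large effects.

With a clear rise, keep everyone on chow and give each genotype both treatments. Without one, call basal flux unresolved and add matching groups deprived of food during treatment. Add them also if you care about induced flux, which is all they establish. Never substitute a higher dose, as mice can die at 0.6 mg/kg.

Two days without food can take about a fifth of body weight, so secure explicit approval, supply water, watch closely and find the briefest fast that produces accumulation.

Blot the genotypes together and normalize to a loading control. Flux is the colchicine mean minus the vehicle mean, compared through the genotype-by-colchicine interaction within each diet. Avoid relying on p62 alone, because fasting can elevate it.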